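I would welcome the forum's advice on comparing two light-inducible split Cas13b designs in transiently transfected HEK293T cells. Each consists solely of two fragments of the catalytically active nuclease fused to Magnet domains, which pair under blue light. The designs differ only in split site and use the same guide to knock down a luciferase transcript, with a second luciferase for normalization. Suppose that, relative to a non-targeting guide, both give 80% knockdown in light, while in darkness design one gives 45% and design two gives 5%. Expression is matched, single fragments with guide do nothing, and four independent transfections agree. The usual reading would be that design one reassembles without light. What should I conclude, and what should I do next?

The 45% figure is a drop in one luciferase relative to another, compared with a non-targeting guide. Reassembly would produce it through fragment pairing, guide loading, transcript cleavage and loss of enzyme. Any competing explanation must lower the same ratio while skipping the pairing.

The guide might act as an antisense RNA, or one fragment might bind the transcript and obstruct translation. Both ideas fail because single fragments with guide do nothing, and the same guide gives only 5% in design two. The constructs also carry no separate effector domain that could act on the transcript without the nuclease being restored. Unequal dosage is addressed by matched expression, and chance is unlikely across four agreeing transfections.

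The denominator could move, since active Cas13 can cleave bystander RNA, including the normalizing transcript. That would tend to shrink the apparent knockdown, however, and would itself require active enzyme. It could distort the exact percentages but would not create the dark activity.

Stray light could pair the Magnets, but design two carries the same domains and stays almost silent, which argues against appreciable exposure under shared handling. Light could also affect luciferase directly, but that cannot explain a difference between two dark samples.

One remaining distinction is what brings the halves together. Their own affinity, residual Magnet binding or bridging by the guide could each contribute, and all are forms of assembly without light. Because knockdown accumulates over time and can plateau, 45% does not give the fraction assembled, and the shared 80% does not prove equal catalytic rates. Neither point changes which design is the better switch under these conditions.

The usual reading is very likely correct: the fragments of design one form a functional complex in darkness. Light reduces the remaining reporter from 55% to 20% with design one, less than threefold, and from 95% to 20% with design two, nearly fivefold. Design two should go forward to the intended application, with no additional control needed for that choice.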